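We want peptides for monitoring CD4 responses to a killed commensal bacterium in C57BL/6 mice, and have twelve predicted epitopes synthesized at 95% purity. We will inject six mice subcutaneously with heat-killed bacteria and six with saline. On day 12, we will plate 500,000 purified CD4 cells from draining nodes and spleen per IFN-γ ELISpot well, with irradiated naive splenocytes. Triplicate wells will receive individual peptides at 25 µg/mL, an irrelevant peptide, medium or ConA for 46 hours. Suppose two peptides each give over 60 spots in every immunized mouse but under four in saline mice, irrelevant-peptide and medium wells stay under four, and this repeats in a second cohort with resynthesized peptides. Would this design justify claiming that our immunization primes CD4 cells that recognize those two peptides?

Because this organism is a commensal, the mice might already carry T cells primed against it or a related gut bacterium. Your saline group addresses that directly. Existing responses, or nonspecific stimulation by the peptides, should produce spots in those animals too, yet they give fewer than four against more than sixty in every immunized mouse. The same comparison argues against priming in the well, which is in any case unlikely to yield much IFN-γ within 46 hours.

Killed bacteria are strong innate stimulants, so could the immunized cells simply be secreting more of everything? That would raise the counts with medium and irrelevant peptide, and both stay low. The source of the spots is also reasonably secure. Your responders are purified CD4 cells, and the irradiated naive splenocytes are common to all wells. A few residual CD8 cells would have to be extraordinarily rich in responders to explain such consistent counts.

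The peptides deserve a closer look, since 25 µg/mL at 95% purity leaves over 1 µg/mL of other material, and T cells can detect traces. A stray contaminant is unlikely to recur with the same two sequences after resynthesis, however, and your second cohort reproduces the result. That fairly high concentration can also recruit cells of low avidity, including ones primed by a similar bacterial sequence. This would matter if you claimed that these exact epitopes are naturally presented or dominate the response. Cross-reactive cells would still have been primed by your immunization and would still recognize the peptides.

Finally, screening twelve candidates gives chance little room when the same two show a more than fifteenfold separation in every animal across two cohorts. An IFN-γ assay could miss cells making mainly IL-17, but that only limits what you can say about the ten negative peptides.

So yes, with those results I would be confident in claiming that your immunization primes CD4 cells that recognize those two peptides. Run the design as it stands.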